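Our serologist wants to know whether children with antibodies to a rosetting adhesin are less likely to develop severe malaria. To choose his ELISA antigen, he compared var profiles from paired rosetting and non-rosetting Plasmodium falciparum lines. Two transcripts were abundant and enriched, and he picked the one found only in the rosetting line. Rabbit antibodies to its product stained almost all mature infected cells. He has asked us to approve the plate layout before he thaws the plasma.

The layout can wait, because the antigen has not been shown to mediate rosetting. A passenger displayed beside the adhesin would be enriched with it and could satisfy both of his criteria. He would then spend irreplaceable plasma measuring responses to the wrong protein. Low transcription in the non-rosetting line is no reason to reject the other candidate.

He should first prepare NTS-DBLα and IgG for both variants in one round. Each protein goes onto uninfected erythrocytes at 100 µg/ml for an hour on ice, with known rosetting and non-rosetting domains as flow cytometry controls. Each IgG goes onto rosettes at 0.1–100 µg/ml for an hour at 37°C, beside IgG against an unrelated variant. He should also stain both lines with both antibodies.

The ELISA antigen should be the variant that is on the surface, binds erythrocytes and elicits disrupting antibodies. One failing both functional tests is probably a passenger. Most parasites express a single variant and evidence for exceptions is slight, but he can examine his line by two-color staining after cross-adsorption.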